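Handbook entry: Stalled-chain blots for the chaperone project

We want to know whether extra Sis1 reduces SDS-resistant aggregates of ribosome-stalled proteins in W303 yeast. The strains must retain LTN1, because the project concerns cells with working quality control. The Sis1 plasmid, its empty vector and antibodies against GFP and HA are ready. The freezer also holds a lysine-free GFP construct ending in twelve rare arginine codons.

1. Leave the GFP construct frozen. It acquires CAT tails, but lysine-free GFP accumulates poorly, so plain extracts may show no aggregates for Sis1 to reduce.
2. Use HA-tagged Protein A ZZ, which stays abundant without lysines. Substitute arginines using yeast-preferred codons to avoid extra stalls, and keep tag and junctions lysine-free.
3. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Cleavage stalls ribosomes and leaves no poly(A) to encode lysines. Keep this pairing, because each part's contribution is unresolved.
4. Build versions with and without lysines, each with and without a stop before the ribozyme. Blot the stop controls first, since a much weaker lysine-free band signals an unsuitable carrier.
5. Clear lysates at 1,000 g for five minutes, because aggregates pellet at 16,000 g. Boil in SDS and transfer the stack too.
6. Score the low tail smear and high aggregate smear separately, as tails do not prove aggregation. Both should require RQC2.
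7. Test Sis1 only after empty-vector cells show aggregates.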